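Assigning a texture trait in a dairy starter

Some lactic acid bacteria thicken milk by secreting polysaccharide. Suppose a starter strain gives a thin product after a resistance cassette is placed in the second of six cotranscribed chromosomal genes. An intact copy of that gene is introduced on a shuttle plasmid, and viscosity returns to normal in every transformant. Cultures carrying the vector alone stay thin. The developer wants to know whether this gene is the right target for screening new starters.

First find out whether genes three to six are expressed in the rescued cultures themselves. The cassette may have silenced them, and the plasmid may have reactivated them. Although it replicates independently, the plasmid shares sequence with the chromosome. One crossover beyond the cassette puts its promoter and an intact second gene ahead of the rest of the operon, with resistance retained. Two crossovers can remove the cassette. Any share of the recovered viscosity could therefore belong to the later genes.

The vector alone lacks the shared sequence and cannot reveal this. Uniform transformants are no safeguard either, since downstream expression can return in all of them. Evidence for the recombination mechanism is indirect and its general frequency is unknown, so each strain must be examined.

1. Sample the parent, mutant, vector control and rescued clones from the fermentations used to measure viscosity. Assay downstream genes absent from the plasmid by RT-qPCR or immunoblot.
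2. Test the rescued clones for repair by PCR with chromosomal primers outside the cloned segment. Test for integration by pairing a vector primer with a chromosomal primer, or by Southern blot. Free plasmid can coexist with an integrated copy.
3. Read the results together. Thick milk with the later genes still silent shows that gene two suffices for rescue. Thick milk with their expression restored implicates only the operon.
4. Resolve an ambiguous result with an unmarked in-frame deletion, complemented from a distant site with minimal shared sequence. Alternatively, give the cassette mutant only genes three to six. Confirm expression in either case.
5. Consult other alleles. If an insertion silences the later genes equally, spares the function of gene two and leaves texture normal, downstream loss alone is an unlikely explanation.

A confounded rescue leaves gene two a candidate, but the screening decision should await these tests.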